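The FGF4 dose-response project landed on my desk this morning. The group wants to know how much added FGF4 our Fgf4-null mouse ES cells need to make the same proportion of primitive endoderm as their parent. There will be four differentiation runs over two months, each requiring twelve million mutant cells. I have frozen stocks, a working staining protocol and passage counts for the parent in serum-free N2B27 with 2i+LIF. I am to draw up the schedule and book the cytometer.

Every run depends on having enough mutant cells in a consistent state, so I must settle maintenance first. I cannot borrow the parental counts. Fgf4-null cells can proliferate far more slowly over long periods in serum-free 2i+LIF, although MEK is inhibited in both lines. My later runs could end up short of cells or start from struggling cultures.

First, I will keep the mutant on fibronectin with 10% fetal bovine serum from the day of thawing, alongside the usual 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. This is the decision that matters most. Our recombinant FGF4 rescues differentiation without inhibitors, but I cannot assume that it rescues growth under MEK inhibition.

Second, I will remove serum at least one day before each run, because its signals could obscure the response to FGF4. The parental stock can stay serum-free, but the parental cells that define my target proportion will get the same serum history as the mutant.

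Third, I will measure fold expansion, F, as harvested cells over seeded cells. For an interval t, the doubling time is t × ln(2)/ln(F), and my splits must be no thinner than 1:F.

Fourth, I will work backward from each booking, seeding at least N/F^k to get N cells after k passages. If recent counts gave F = 4, twelve million cells would require 750,000 two passages earlier, plus a margin.

Fifth, I will bank early. Should the group insist on serum-free expansion, I will keep it short, allow gentler splits and longer intervals, and hold a backup in serum.

The slowdown is one laboratory's observation in one background, without reported growth curves. I will plot cumulative doublings for both lines throughout. If the mutant lags, I will compare sister cultures with and without serum, ideally in independent clones, before blaming the clone. The bookings stay provisional until I have counts.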